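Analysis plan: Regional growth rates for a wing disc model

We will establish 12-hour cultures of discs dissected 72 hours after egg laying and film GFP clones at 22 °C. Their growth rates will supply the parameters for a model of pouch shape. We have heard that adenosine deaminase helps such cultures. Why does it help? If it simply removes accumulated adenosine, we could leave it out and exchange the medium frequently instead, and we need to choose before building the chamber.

Rationale. The reason is not known. The enzyme may remove extracellular adenosine that restrains proliferation, but this has not been demonstrated in these cultures, and the improvement seen at the bench could also have come from handling or medium batch. We therefore have no grounds for treating medium exchange as an equivalent.

Culture. We will use an established long-term medium containing 8.3 ng/ml adenosine deaminase, with its lot and specific activity recorded. Methoprene will be omitted, having offered no discernible advantage.

Measurement. Clones will be segmented in three dimensions, since area can miss growth as cells become taller and narrower. Each hourly volume will be the mean of three consecutive frames. We will plot ln(V₂/V₁)/(t₂ − t₁) hourly so that any plateau is visible before fitting.

Handling of plateaus. No slowdown will enter the model as a tissue property until siblings have been compared in enzyme and vehicle, in one medium batch on two days, using clone growth at 8–12 hours.

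Decision. We will build a static chamber and include the enzyme from the first run.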